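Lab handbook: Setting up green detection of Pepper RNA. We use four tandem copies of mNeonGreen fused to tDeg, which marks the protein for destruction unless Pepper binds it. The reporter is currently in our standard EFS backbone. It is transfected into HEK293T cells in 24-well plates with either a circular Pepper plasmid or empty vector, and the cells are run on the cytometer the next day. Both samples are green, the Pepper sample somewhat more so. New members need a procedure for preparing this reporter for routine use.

The usual practice is to keep the backbone, since EFS is milder than CMV. However, the reporter stays dark only while degradation keeps pace with synthesis, and EFS can exceed that limit. Unbound protein then accumulates and lights up the control.

1. Move the reporter to UbC, and build a miniCMV version for comparison. This step matters most. Expect roughly tenfold activation with UbC, about sixfold with miniCMV, where low expression limits signal, and only about twofold with EFS. Reducing the EFS DNA dose may help, but needs testing.

2. Transfect each construct with and without Pepper, and read at your intended time. Keep Pepper expression comparable so that differences reflect the promoter.

3. Divide mean fluorescence with Pepper by mean fluorescence without it. Record whether you subtracted autofluorescence, because subtraction raises the ratio.

4. Keep the construct with the highest ratio that also has a nearly dark control and usable signal. A good ratio is of little use if the cells are too dim to detect.

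5. Confirm degradation against an untagged reporter under the same promoter. A working degron should remove about nine tenths of the fluorescence, and the proteasome inhibitor MG132 should restore some. If a correctly built reporter still glows, compare transcript levels by qRT-PCR and use a weaker promoter.

6. If you need more signal, use a brighter molecule, such as a twelve-unit split-GFP design under miniCMV. This adds light without requiring more tagged molecules.

7. For nuclear targets, add an N-terminal nuclear localization signal, which improves detection while preserving switching.

These expectations rest on limited evidence for four-copy mNeonGreen at 24 hours, and overloaded degradation is an inferred explanation. Repeat steps 2 to 4 for single fluorescent proteins, later readouts, other cells or stable lines.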